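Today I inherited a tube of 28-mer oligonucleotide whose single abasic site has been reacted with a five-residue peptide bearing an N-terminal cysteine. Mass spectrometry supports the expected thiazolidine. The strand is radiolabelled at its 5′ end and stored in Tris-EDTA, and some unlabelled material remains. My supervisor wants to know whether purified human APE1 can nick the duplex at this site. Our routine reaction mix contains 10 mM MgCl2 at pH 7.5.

The routine mix cannot settle this alone. It suits ordinary abasic sites, but even micromolar APE1 barely touches a peptide-thiazolidine in it. I need nucleotide incision conditions too, and lowering magnesium matters more than lowering pH.

First I will prepare two buffers: 30 mM HEPES-NaOH pH 6.8 with 0.1 mM MgCl2, and 20 mM HEPES-NaOH pH 7.5 with 10 mM MgCl2. Both get 50 mM NaCl, 5 mM DTT and 0.2 mg/ml BSA. The EDTA in my stock could bind all the magnesium in the first, so I will desalt the DNA and check the enzyme's storage buffer.

Because the adduct reverts faster in a duplex, I will anneal just before use, for ten minutes at 4°C, with 60 fmol labelled strand and 200 fmol complement per 10 µl.

Next I will titrate APE1 from 0.1 to 600 nM at 30°C, sampling at 0, 5, 10, 20, 30 and 40 minutes. In low magnesium I expect a plateau near 20 nM and a half-life around a quarter of an hour, although that guidance rests on one peptide in one sequence. Past my own plateau, I will add time instead of protein.

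My controls will be adduct in low magnesium without enzyme, adduct with APE1 and 10 mM EDTA replacing magnesium, and abasic and lesion-free duplexes.

After 20% urea-PAGE, I will quantify the adduct band's share of each lane, since stray abasic DNA yields the same 5′ product. The slope of ln(fraction remaining) against time is −k, and the half-life is 0.693/k. Any fast early phase gets its own fit.

Then I will repeat with the spare strand labelled at its 3′ end, looking for a peptide-bearing fragment running behind the ordinary abasic product. That fragment, with adduct loss above controls, means yes. I will write "resistant" only if both buffers fail with excess enzyme and long incubation while the abasic control is cut. Either answer will name the buffer.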